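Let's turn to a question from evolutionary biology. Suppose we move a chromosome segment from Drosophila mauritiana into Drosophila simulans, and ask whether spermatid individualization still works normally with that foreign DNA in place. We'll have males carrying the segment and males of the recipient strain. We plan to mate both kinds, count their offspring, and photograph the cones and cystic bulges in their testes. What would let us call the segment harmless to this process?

You would need to see the spermatids themselves by electron microscopy, next to those of the recipient strain. A male can father offspring, move his cones in formation and make large bulges while about half his cysts are abnormal. We know this from one melanogaster mutant. We can't say how common it is or whether it extends to hybrids, so we check ours.

Begin with the light microscope. Use phalloidin for cones and active DRICE staining for bulges, making sure the stains work in your recipient strain. If you get no DRICE signal, the bulges may still be there, so outline them with AXO49, an antibody against the axoneme. Scattered cones and small or absent bulges and waste bags point to a defect. If everything looks lovely, your question is still open.

Now comes the step that matters most. Section at least two to three testes of each genotype. In melanogaster, males raised at 25°C and taken at two to four days work, so start there and confirm that you find mature cysts.

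Which cysts do you count? Take those in the middle of the testis with differentiated mitochondrial derivatives, because young spermatids are supposed to share cytoplasm. Even then, you may catch a slow cyst, or cut one where the cones haven't yet arrived, and mistake it for a failure. That's why the recipient strain gets exactly the same scoring.

Go through each cyst twice. The first time, ask whether every spermatid has a membrane to itself. Expect 64 cells, and verify that in your control. The second time, look for leftover cytoplasm, because a fully wrapped spermatid can still carry large fingers of it.

Finally, make the call. If you have no sections, say only that the males are fertile and the cones look normal, since counting sperm or offspring won't fill the gap. If neither fault clearly exceeds the control level, give your counts and say you detected no large defect, remembering that ruling out a small one takes more males. If either does, report that the line individualizes defectively, however many offspring it leaves.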